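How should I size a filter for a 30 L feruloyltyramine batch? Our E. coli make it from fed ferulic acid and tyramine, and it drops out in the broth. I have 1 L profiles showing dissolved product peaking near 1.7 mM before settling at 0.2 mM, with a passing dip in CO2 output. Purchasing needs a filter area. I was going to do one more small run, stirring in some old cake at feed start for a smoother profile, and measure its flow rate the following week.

Change that test run first, or you may size the filter for a clog you created. Old cake acts as seed. Whether crude or pure, seed can flatten the peak yet worsen filtration, and it neither prevents the respiration dip nor improves titer. Storing broth beyond two days at 4 °C also impairs flow.

Run unseeded, let the product overshoot and nucleate by itself, and filter on harvest day through 16–40 µm sintered glass. Use the pressure difference planned for the large unit, and record volume V, area A and time t. For the same broth, filter medium, cake depth and filtration time, the required area is A × (30 L / V), with V in liters. Allow extra time for washing with 2% HCl, and add a margin based on repeat runs. Check filtrate loss too, since below 0.5% is achievable.

The case against seeding rests on little, qualitative evidence. If unseeded broth fails, test smaller, sieved or later seed additions against an unseeded control, judging filtration time and recovery. Confirm at intermediate scale before buying.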